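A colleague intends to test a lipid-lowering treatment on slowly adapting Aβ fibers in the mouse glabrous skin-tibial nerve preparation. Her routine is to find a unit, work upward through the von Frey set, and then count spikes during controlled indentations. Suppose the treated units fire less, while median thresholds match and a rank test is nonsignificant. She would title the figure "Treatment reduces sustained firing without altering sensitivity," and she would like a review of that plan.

The first half of the title would be supported, but the second would not. In mouse skin-nerve recordings, firing can fall while filament medians remain identical, and that match leaves threshold unresolved. Each filament supplies one force, so fibers with different thresholds can receive the same score. A nonsignificant rank test does not demonstrate equivalence either.

The most useful change is to add a continuous, feedback-controlled ramp, which picks up threshold increases in this fiber class. Evidence that it catches what filaments miss is indirect, since the two have not been tested side by side. Its confidence interval nevertheless tells her how large a change remains plausible.

She should decide beforehand what size of shift would matter. For each unit, she should load a flat, circular 0.8 mm tip from 0 to 100 mN in 10 seconds and note the force at the first spike, keeping her firing measurements separate.

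My recommendation is to title the figure "Treatment reduces sustained firing," adding the threshold claim only once the interval for the treated-control difference excludes her chosen shift.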